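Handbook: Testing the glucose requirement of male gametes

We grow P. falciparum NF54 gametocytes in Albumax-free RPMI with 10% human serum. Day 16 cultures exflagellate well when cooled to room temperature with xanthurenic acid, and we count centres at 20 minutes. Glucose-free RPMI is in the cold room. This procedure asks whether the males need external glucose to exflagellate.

1. Add 10 µL human serum to 10 mL buffered, glucose-free RPMI. This 0.1% contributes about 5 µM glucose, against a half-maximal requirement near 100 µM. The usual 10% contributes 500 µM, hiding the requirement.
2. Do not omit serum, because exflagellation then becomes erratic even with plentiful glucose.
3. Supplement half with 2 g/L glucose. Wash three times, briefly, at 37°C and activate in matching medium, so serum stays constant.
4. Confirm full exflagellation with glucose and none without in three cultures, because these values rest on one strain.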